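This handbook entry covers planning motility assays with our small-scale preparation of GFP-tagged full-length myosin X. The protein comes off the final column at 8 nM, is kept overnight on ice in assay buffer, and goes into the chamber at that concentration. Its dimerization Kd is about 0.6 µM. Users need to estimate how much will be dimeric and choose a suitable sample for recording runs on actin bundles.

1. Check the concentration history. Equilibrium can underestimate dimers when a stock well above Kd is diluted just before loading, because existing pairs may survive into the movie. This preparation sits overnight at 8 nM and is loaded unchanged, so the ordinary equilibrium calculation applies.

2. Calculate free monomer as M = (Kd/4)(√(1 + 8C/Kd) − 1), where C is total chain concentration. With C = 8 nM and Kd = 600 nM, M is about 7.8 nM, leaving roughly 2.5% of chains in dimers.

3. Plan for sparse runs, since only the active part of that small fraction can walk. Hurrying the loading will not help, because there is no excess of dimers to preserve.

4. Use a forced dimer if you need frequent runs from preparations this dilute. Retain the complete antiparallel coiled-coil and put a flexible linker of about twenty residues before the leucine zipper, to preserve native geometry.

5. Validate its speed and steps against full-length data on both bundles and single filaments, because a fusion can change how the motor walks.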